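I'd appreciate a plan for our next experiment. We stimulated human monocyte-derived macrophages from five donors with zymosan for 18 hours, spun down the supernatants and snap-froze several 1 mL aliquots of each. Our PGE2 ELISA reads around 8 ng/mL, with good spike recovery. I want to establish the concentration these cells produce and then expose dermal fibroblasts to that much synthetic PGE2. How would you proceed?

Send unthawed aliquots for liquid chromatography with tandem mass spectrometry (LC-MS/MS), and dose from that result. Your kit may overstate PGE2, probably by detecting related cyclooxygenase products, and spike recovery can look fine despite that extra signal.

Have the facility add 2.5 ng of PGE2-d4 to each 1 mL aliquot before solvent extraction, to account for losses. They should use C18 separation and negative mode, recording m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the label. Ask for authentic standards showing that PGD2 elutes separately, because it gives the same transition as PGE2. Blanks and known spikes belong in the batch too.

A standard curve run alongside turns each PGE2/PGE2-d4 area ratio into nanograms. Divide by the original milliliters and multiply by 2.84 for the fibroblast dose in nM.

Evidence for the bias is limited and inconsistent, so calculate ELISA divided by LC-MS/MS for each donor. Values close to one would justify the kit for these zymosan cultures. Until then, use it only to follow relative prostaglandin output.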